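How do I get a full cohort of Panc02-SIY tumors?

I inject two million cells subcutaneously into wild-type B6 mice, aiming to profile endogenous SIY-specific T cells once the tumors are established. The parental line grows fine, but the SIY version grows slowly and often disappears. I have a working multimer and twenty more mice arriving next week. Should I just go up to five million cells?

Five million is reasonable, but the early CD8 response can still reject them. Add a single intraperitoneal injection of 200 µg anti-CD8, such as clone 2.43, on day 0. Your twenty mice need 4 mg plus excess, and all of them may grow tumors.

Depleting your readout sounds as though it would leave only a few bystanders. However, CD8 cells rebound by roughly week three, enter the tumor in large numbers and express exhaustion markers, probably because SIY is still being supplied.

Check blood a few days in and weekly afterward with a staining clone that 2.43 does not mask. After recovery, run your multimer with PD-1, CD39, LAG-3, TIGIT, CD44, CD62L, Ki67, CD4 and Foxp3. Count CD8 cells per gram and test peptide-induced interferon gamma too. The evidence comes from one laboratory, so compare take and infiltration with a small isotype group.

If immunotherapy comes next, treat undepleted controls alongside and stain both groups for CD103. Transient blockade at implantation can cost you later cures with radiation and anti-CTLA4, though beginning them three weeks after anti-CD8 has not been tested.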